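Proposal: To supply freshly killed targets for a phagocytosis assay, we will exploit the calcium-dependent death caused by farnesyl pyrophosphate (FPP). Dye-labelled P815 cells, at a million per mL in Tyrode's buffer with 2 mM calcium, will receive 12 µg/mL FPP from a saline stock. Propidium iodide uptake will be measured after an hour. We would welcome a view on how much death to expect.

Review: This plan delivers the active compound into a solution of an ion that can precipitate it. Wherever that happens, the concentration on paper may overstate the exposure, since material that has become solid is largely unavailable. The risk is easy to overlook when the biology demands that very ion.

Here calcium permits the killing, but probably also removes some FPP before it reaches the cells. Saline protects the stock only until it is pipetted. Detectable death in Tyrode's takes about 30–60 µg/mL, so I expect little or none at 12. You would be offering the phagocytes mostly living targets, and could mistake low uptake for poor clearance.

I recommend letting the cells meet FPP before they meet calcium. Wash them twice in calcium-free PBS, resuspend in 0.9% NaCl with propidium iodide, and add the lipid. After 10 minutes, add CaCl₂ to 2 mM. In this format the threshold is about 9–12 µg/mL, and your dose should separate from controls in roughly 20 minutes. A high yield may take more, so titrate up to 30.

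Because saline and Tyrode's also differ in magnesium, potassium, glucose and buffering, the benefit of order itself is unproven. Pilot both orders in saline, but write the proposal around 10 minutes of FPP alone, followed by calcium.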